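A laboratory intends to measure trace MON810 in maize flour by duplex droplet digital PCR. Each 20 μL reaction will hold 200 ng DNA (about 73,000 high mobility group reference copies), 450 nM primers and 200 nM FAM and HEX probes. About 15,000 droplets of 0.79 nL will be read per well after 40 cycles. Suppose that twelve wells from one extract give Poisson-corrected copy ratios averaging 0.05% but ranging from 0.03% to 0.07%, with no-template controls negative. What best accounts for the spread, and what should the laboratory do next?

The first thing to work out is how many MON810 molecules each well actually counts. At 0.05% of 73,000 reference copies, a reaction contains about 36. You read 15,000 droplets of 0.79 nL, or about 12 of the 20 μL, so you see only about 22. Poisson sampling gives a standard deviation of about 4.7 copies, or 21%. The extremes of twelve wells typically lie about 1.6 standard deviations either side of the mean, which predicts roughly 0.033% to 0.067%, almost exactly your range.

Competition in the duplex deserves a thought, because the reference averages about 2.9 copies per droplet and will be present in about 94% of MON810-positive droplets. Within such a droplet, though, the contest is one copy against about three, with separate primers and probes. That may lower the FAM amplitude, but it changes the count only if droplets fall below the threshold. With separated clusters this is unlikely, and there is no excess scatter for it to explain. Nor is the reference too saturated to count, since roughly 840 negative droplets determine its concentration to about 1%.

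The spread is best explained by ordinary sampling of a few molecules. The laboratory should keep all twelve wells, pool their droplet counts and calculate one ratio. About 260 MON810 copies give a counting error near 6%, so the result for this extract is 0.05%, with a rough 95% interval of 0.044–0.056%. The assay needs no re-optimisation on this evidence. For tighter precision, run more wells, since adding much more DNA per well would saturate the reference.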